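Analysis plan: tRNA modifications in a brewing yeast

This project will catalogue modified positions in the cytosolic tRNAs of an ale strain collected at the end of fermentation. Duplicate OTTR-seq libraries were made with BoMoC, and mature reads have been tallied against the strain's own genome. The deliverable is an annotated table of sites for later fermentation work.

Apparently unmodified G and C often exceed 5% misincorporation in archaeal OTTR-seq, and at depth they can pass even base-specific significance tests. We will therefore begin by requiring rates above 10% for G/C and above 5% for A/U, alongside Benjamini–Hochberg adjusted p < 0.05 against each base's upper-quartile rate. Significant sites falling short will remain moderate-confidence candidates.

Transfer to yeast is uncertain. We will recalibrate by plotting known modifications and other positions separately for each base on a log scale, raising cutoffs wherever substantial background crosses them.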